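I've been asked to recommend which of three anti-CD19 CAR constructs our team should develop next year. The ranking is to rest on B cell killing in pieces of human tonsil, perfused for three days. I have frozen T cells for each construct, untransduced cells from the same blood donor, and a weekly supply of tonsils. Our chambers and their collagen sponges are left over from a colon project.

The natural first move is to reuse the sponge sandwich and rank by surviving B cells. But lymphocytes would drift out and viability would sag, so I could end up choosing a construct on differences in leakage.

I'll instead set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C, sponge-free. Each gel gets 10 mL of medium, with 3 mL pumped back and forth at 1 mL/min.

Won't the gel shut out the effectors? Its pores suggest so, yet a few get in, enough to reduce B cells within two days. I'll add CFSE-labeled cells to the medium at 24 hours, one per B cell as counted in that fresh tonsil, and harvest at 72.

My ranking will use live B cells relative to the untransduced chamber. I'll score entry separately in sections, since more entry needn't mean more killing. Support for this setup is limited, and tonsil survives less well than node, so I'll first check retention and viability against fresh pieces.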